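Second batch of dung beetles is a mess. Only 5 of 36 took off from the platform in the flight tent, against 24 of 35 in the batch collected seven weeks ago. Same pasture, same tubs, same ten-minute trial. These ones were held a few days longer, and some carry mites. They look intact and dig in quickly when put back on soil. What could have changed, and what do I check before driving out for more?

My best bet is their physiological state, since longer holding with dung or seven weeks of season can shift beetles from dispersing to feeding and breeding. Check in this order.

1. Retest after one or two days on moist soil without dung, keeping half fed for comparison. Hunger often restores takeoff.
2. Match the first trial's temperature, light and time relative to sunset. A few degrees cooler can stop flight, so also try around 25 °C.
3. If they still sit, dissect six to ten. Soft cuticle suggests new adults needing a week or two of feeding. Shrunken flight muscles suggest breeding or ageing.

Mites are usually harmless passengers unless packed under the elytra.

If you do recollect, use baited traps and test within a day, alongside this batch.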